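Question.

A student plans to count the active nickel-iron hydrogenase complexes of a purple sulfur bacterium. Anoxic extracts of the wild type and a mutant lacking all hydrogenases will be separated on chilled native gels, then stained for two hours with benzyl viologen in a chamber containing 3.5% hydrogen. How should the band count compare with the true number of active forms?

Model answer. Unrelated enzymes might reduce the dye, but the mutant lane will identify them. More important is that several targets are all offered the same small input. Where activation thresholds differ, the more demanding targets give no signal despite being functional. In mouse brain, a driver vector diluted to label hippocampal neurons similarly leaves infected Purkinje cells dark, apparently because they need more copies.

The input here is hydrogen, at about a thirtieth of saturation, so the count may be too low. Chamber gas can hide even a major complex of one cyanobacterial hydrogenase, though whether this organism behaves similarly must be tested.

Because hydrogen pressure may decide which forms are visible, the student should count bands on a gel sealed in anoxic buffer with 1 mM benzyl viologen, flushed with 100% hydrogen at a safely vented station and kept under it until no more develop. A chamber duplicate, matched for load, dye and time, serves only for comparison. If hydrogen is limiting, it should lack some of those bands.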